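Dear student,

Seeing fly nuclei begin DNA replication raggedly after a 37 °C shock, you might decide that the heat-activated gene used to start them cannot synchronize them. Yet it does so well at 35 °C. The hotter pulse probably stalls transcription, and cells recover unevenly. Failure under the strongest treatment, in other words, need not mean failure under every treatment. That brings me to your plan.

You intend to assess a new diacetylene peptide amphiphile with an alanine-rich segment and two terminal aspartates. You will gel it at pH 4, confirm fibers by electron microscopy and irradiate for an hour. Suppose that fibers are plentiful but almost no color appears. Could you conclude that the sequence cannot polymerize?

Your acid is like the hotter pulse: it is chosen to make sure of the first event, and may obstruct the one that follows. A colorless gel would show only that this preparation reacts poorly. By discarding the sequence, you might lose a good monomer. I am borrowing a pattern from the flies, of course, and no mechanism.

Taking away a peptide amphiphile's charge can promote gelation while reducing diacetylene polymerization, probably because the fibers pack in a less reactive way. One glutamate-bearing example polymerizes best at pH 7, as a liquid you can easily pipette. Your aspartate version could have a different optimum, so please measure it. Start at pH 7 and about 5 mM, with no added salt, and include pH 5 and 9 beside your gel. Give all four the same exposure, compare their absorbance integrated from 400 to 700 nm, and explore around the best before judging the sequence.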